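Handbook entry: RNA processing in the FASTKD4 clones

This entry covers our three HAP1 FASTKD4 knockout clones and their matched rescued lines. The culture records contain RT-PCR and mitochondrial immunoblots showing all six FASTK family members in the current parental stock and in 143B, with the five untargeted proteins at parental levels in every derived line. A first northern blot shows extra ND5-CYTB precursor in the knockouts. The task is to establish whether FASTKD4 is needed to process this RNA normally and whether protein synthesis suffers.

Use the ordinary comparison of parent, knockout and rescue. That comparison can mislead when a HAP1 stock lacks FASTKD2, since targeting that gene then removes nothing and targeting a relative leaves the cells short of two members. The absence is seen in some laboratories and not others, so check any new stock against an expressing line. Deleting one member can also shift another up or down. Our records show a complete family and unchanged relatives, so these clones count as single knockouts.

1. Grow the parent, clones and rescued lines in the same medium, and harvest at similar density on three separate occasions. Matching the cultures keeps growth conditions from being mistaken for an effect of genotype.

2. Extract total RNA, confirm its integrity, and load equal amounts on a denaturing gel. Degradation can distort the recovery of long precursors.

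3. Probe separately for ND5 and CYTB, and then for a nuclear-encoded loading reference. A mitochondrial reference could itself respond to the knockout.

4. Quantify precursor and mature bands from unsaturated images. Report each relative to the loading reference, as well as their ratio, because the ratio alone cannot distinguish precursor buildup from loss of mature RNA.

5. Pulse-label mitochondrial translation products while inhibiting cytosolic ribosomes, and normalize to protein loaded. ND5 synthesis can stay normal with very little mature message, so the northern blot cannot answer this part of the question.

6. Compare each clone with its rescued partner and the parent. Agreement among clones argues against a clonal accident, and reversal by rescue ties the change to the gene.

If precursor accumulates at the expense of mature RNA and rescue reverses this, conclude that normal processing requires FASTKD4 in these cells. Claim a synthesis defect only if the labeling shows one.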